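Skimming the work on reaching under rotated visual feedback, I could easily conclude that unconscious learning improves the second time. But it is measured on trials where people are told to stop aiming deliberately. Some aiming probably persists, and gets counted as unconscious learning.

Phosphatases offer a similar trap. A mutant that looks dead on artificial substrates can still strip phosphate from its natural partner, possibly helped by extra contacts, so rescue by it could falsely suggest that catalysis is unnecessary. In both cases, a contribution believed absent is credited to something else.

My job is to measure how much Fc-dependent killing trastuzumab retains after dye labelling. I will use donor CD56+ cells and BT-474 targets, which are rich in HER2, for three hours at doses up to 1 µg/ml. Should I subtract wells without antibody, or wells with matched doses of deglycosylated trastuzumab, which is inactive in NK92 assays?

Removing the glycan is like the instruction to stop aiming, since it need not be wholly effective. NK92 cells are my artificial substrate, and the far more responsive donor cells are the natural partner. Weak Fc contacts may cooperate on a coated target, though that is unproven. Subtracting the resulting lysis would discard real Fc-dependent killing.

I will subtract the antibody-free wells. With primary effectors, deglycosylated trastuzumab has a curve about 200-fold to the right of the parent's, and using it as background could cost up to 40% of my high-dose signal. It gets its own tenfold series, from 0.0001 to 1,000 ng/ml, beside the labelled and unlabelled antibodies in each donor. If it has no plateau, I will report its top-dose lysis and the concentration shift at equal lysis.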